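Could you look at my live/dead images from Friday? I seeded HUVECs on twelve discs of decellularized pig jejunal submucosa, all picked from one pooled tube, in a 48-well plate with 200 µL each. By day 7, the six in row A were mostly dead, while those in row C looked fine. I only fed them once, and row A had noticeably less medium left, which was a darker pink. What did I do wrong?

I can't see the images here, but your description points strongly to evaporation. Row A is on the plate's edge, where wells dry fastest, and 200 µL with one feed in a week leaves little margin. Water loss concentrates both salts and phenol red, which fits the dead cells and darker pink, though the medium may also have turned alkaline. Since the discs came from one pooled tube, the matrix is unlikely to explain the difference.

Next time, use only the inner 24 wells and fill the outer ring with sterile PBS. Give each disc 400 to 500 µL and change the medium every two days, which HUVECs need anyway. Top up the incubator's water pan and keep the plate away from the door and fan. If you seed in a small drop to keep cells on the disc, add the remaining medium after an hour or two.

For a quick check, see whether death was worst in a corner well, if you used one. You can also incubate a spare plate with 200 µL per well and compare the volumes in rows A and C after four days.

If inner wells also lose volume, have the incubator's humidity checked and use a humidified secondary box with a loose lid. Treat row C as preliminary, since those cells were underfed too.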